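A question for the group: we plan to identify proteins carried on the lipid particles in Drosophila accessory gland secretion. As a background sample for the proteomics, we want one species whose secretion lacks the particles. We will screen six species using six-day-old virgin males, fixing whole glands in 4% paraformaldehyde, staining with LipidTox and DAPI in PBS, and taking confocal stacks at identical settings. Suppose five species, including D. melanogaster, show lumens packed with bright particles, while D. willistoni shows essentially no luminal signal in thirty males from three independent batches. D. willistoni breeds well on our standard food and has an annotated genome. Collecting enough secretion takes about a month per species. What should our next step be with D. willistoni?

Thirty males from three batches make chance or one bad preparation an unlikely explanation, and five bright species show that the dye and microscope settings work. Virgins will not have emptied their glands by mating, and six days should be ample for maturation in a species that thrives on your food. I would accept that D. willistoni reproducibly fails to stain.

Your proteomics, however, needs secretion that physically lacks particles. What you have measured is whether a dye crosses a fixed muscle sheath and epithelium, enters the crosslinked secretion and finds neutral lipid there. Changing species can change each of those steps, even with an identical protocol. A tighter wall or denser secretion could leave a lumen full of particles dark. LipidTox is small and lipophilic, which makes complete exclusion less likely, but particles containing little neutral lipid would also be missed.

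That matters because a background sample containing unstained particles could carry the very proteins you want, and you would subtract them away. More whole glands would repeat the ambiguity, and bright DAPI would only show that a different dye reaches the cells. The annotated genome and easy breeding make the species convenient without bearing on this point. Releasing the secretion removes the barrier, and transmitted light reveals particles regardless of their staining, for about a day of work against a month of collection.

So before collecting, puncture fresh glands from a few six-day-old virgin D. willistoni males into buffer containing LipidTox, and image the released material by differential interference contrast and fluorescence. Handle D. melanogaster alongside it, to confirm that particles survive and are recognizable in this preparation. Start the collection only if D. willistoni releases secretion without comparable particles, stained or unstained. I think it may well prove a true negative, but the present images cannot establish that, and I am quite sure this look is worth the day.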